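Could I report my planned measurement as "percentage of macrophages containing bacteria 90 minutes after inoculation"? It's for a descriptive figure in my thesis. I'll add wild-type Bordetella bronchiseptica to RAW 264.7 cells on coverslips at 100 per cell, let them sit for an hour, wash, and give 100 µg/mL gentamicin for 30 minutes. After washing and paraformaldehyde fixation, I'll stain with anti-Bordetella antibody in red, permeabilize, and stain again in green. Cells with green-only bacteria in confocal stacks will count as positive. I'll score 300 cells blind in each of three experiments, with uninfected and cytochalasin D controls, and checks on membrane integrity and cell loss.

An hour of contact plus 30 minutes of gentamicin puts fixation at 90 minutes after inoculation, give or take the washes, so the time in the label is right. The word that needs defending is "containing". It claims that bacteria are inside the cell, without saying that they are alive or how they got there.

My main concern is that wild-type B. bronchiseptica can kill macrophages quickly through its type III secretion system, and 100 bacteria per cell is a substantial challenge. A leaky macrophage could admit the first antibody, turning internal bacteria red and making the cell falsely negative. Heavily infected cells could also detach, leaving an unrepresentative population on the coverslip. Both are real risks within 90 minutes, but they are exactly what the planned membrane integrity and cell loss checks would reveal. Any leakiness caused by fixation is likewise a membrane integrity question, so I see no missing control there.

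Could gentamicin enter the cells and kill internalized bacteria? That would matter for colony counts, but a recently killed bacterium still binds antibody. Incomplete killing outside is also harmless to the score, because exposed bacteria stain red whether alive or dead. Some early arrivals might be digested beyond recognition, which would affect an estimate of total uptake, but this label describes only what is present at one moment.

False positives could arise if the red stain missed surface bacteria or if cellular background looked like green rods. Cytochalasin D should greatly reduce entry while leaving attached bacteria available for staining, so it tests the first possibility, and uninfected cells test the second. Confocal stacks help place each object within a cell. Scoring 300 cells blind gives a binomial standard error of at most about three percentage points per experiment, and three experiments will show the variation between days well enough for a descriptive figure.

The wording claims no more than the method measures. I would run the experiment as planned and report it as "percentage of macrophages containing bacteria 90 minutes after inoculation".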